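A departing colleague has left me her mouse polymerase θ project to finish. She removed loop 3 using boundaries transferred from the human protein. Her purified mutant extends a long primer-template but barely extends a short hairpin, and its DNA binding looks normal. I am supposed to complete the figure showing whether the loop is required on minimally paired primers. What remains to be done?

Her results fit two explanations. The loop body may matter, or her cut may have taken a primer-positioning residue at its edge. Losing such a hinge could spare both binding and long-duplex extension, so repeating those controls gets me nowhere.

First I need to locate her endpoints on a DNA-bound Pol θ structure and flag neighboring substrate contacts. Then I need three more proteins: her deletion with only the suspect residue restored, a deletion confined to the disordered middle, and the intact domain with that residue changed to alanine. Lacking a clear suspect, I would pull each endpoint inward separately.

The figure should show how much of each protein gives equal hairpin extension, from dilutions spanning three orders of magnitude. If both new deletions work and the alanine mutant struggles, I will report a hinge defect. If sparing the edges leaves a folded enzyme impaired, I will report that the body probably contributes on this hairpin. Loops within one polymerase can differ, so I cannot predict the outcome from another loop.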